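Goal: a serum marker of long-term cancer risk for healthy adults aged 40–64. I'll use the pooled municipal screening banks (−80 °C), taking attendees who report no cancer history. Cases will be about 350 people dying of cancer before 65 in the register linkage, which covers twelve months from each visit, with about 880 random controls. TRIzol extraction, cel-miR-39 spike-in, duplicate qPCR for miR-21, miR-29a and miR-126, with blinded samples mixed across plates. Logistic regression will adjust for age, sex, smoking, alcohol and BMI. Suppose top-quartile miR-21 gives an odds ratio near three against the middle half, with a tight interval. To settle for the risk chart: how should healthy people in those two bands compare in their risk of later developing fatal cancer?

Let's follow a miR-21 molecule into our tube. While the blood clots and waits, platelets and blood cells can release more microRNA alongside it, which a spike-in added at extraction cannot correct. At −80 °C, protected by protein or vesicles, it is fairly stable. For handling to create an odds ratio of three, it would have to differ substantially between cases and controls. That is unlikely if both come from the same banks and periods, before anyone knew the outcome.

Now let's go back a step and ask whose body it was circulating in. Our linkage covers only twelve months from each visit, so every case died of cancer within a year of giving that sample. Most fatal cancers take years to develop. Nearly all our cases therefore already had cancer at the draw, often advanced, and reporting no history tells us only that it was undiagnosed or undisclosed. Our molecule may well have come from a tumour, or from the inflammation and tissue damage around it.

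How much could that contribute? In a long study, such people would be a small group whom we could exclude. Here they are essentially all 350 cases, and existing disease could easily produce the entire association. Adjusting for smoking and BMI cannot remove it, and excluding the first year's deaths leaves us with no cases.

So we can't say how healthy people in those two bands compare in long-term risk, and the threefold figure should not go on the chart. It means that top-quartile attendees have about three times the risk of dying of cancer within twelve months, most likely because miR-21 is flagging occult disease. For the chart, we need to extend linkage to roughly ten years or more, exclude cancers diagnosed or fatal in the first two to five years, and see whether the association persists as that lag grows.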